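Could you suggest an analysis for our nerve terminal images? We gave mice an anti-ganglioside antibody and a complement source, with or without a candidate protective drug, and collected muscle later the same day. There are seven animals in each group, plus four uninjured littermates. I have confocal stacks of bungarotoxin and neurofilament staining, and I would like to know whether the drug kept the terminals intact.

Base your comparison on the percentage of terminals that still branch continuously. Within hours of complement attack, neurofilament can break apart yet stay over the endplate and stain well. Intensity readings and positive counts would credit those terminals as preserved, which could hide a real benefit.

First compare some injured and uninjured tissue, and fix your criteria with reference images. Do this even if the model is familiar, because evidence on which conditions cause fragmentation is sparse. If injury simply clears the stain, measuring signal is adequate.

Otherwise, code the files and choose at least 100 endplates per mouse from the bungarotoxin channel alone. Call each terminal normal if its branches are continuous, fragmented if it consists of disconnected pieces of any brightness, or absent if nothing exceeds background. Check doubtful gaps through the stack.

For each mouse, calculate 100 × normal / (normal + fragmented + absent), and compare groups with mice as replicates. Show all three categories. Your uninjured littermates should score overwhelmingly normal, and a blinded colleague should agree with your calls.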